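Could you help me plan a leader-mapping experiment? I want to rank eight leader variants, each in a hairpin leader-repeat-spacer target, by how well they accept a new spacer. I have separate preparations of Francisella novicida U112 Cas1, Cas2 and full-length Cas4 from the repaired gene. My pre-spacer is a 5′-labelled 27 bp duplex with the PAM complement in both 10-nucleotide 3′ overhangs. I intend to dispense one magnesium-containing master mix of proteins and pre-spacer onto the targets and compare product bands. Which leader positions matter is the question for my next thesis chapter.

Leave Cas1 and Cas2 out of the starting mix. With these proteins, Cas1 stops Cas4 from cutting the long overhangs, so your planned mix would give no detectable integration even with the wild-type leader. You would have nothing to rank. Letting Cas4 act alone first restores the bands.

1. Prepare 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20.

2. Incubate about 10 nM pre-spacer with 5 µM Cas4 alone for 30 minutes at 18 °C. This is the step on which the whole experiment depends. Do it in one batch, so that every leader receives the same pool of shortened DNA.

3. Divide the batch among the eight variants and the wild type. Add 1 µM Cas1, 10 µM Cas2 and 150 nM of the appropriate hairpin, and incubate for 30 minutes at 30 °C.

4. Stop with EDTA and proteinase K, and run denaturing PAGE.

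5. Alongside, confirm integrase activity by giving Cas1 and Cas2 a pre-trimmed pre-spacer. That substrate needs no staging, and pre-incubation with Cas4 would degrade it. Also run the staged reaction with catalytically dead Cas4, to exclude trimming by a contaminating nuclease.

6. Inspect the wild-type lane before scoring variants. Free Cas4 degrades substrate as well as shortening it, so if the product is weak, look for loss of labelled DNA. If you see that loss, first try adjusting the Cas4 time or dose so that shortened DNA persists, and apply the change to the whole panel.

7. Sequence the junctions before saying that any leader supports PAM removal or correct orientation, because imprecisely shortened DNA could also produce bands.

Then express each variant's product as a fraction of its lane's total signal, and rank the leaders against the wild type from the same Cas4-treated batch.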